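**Study guide: identical conditions, unequal tests**

A chemist would expect a common solvent to make a catalyst comparison fair. However, the DMSO that dissolves greasy iridium catalysts reacts with their illuminated rival, deazaflavin, and speeds its decay. Deazaflavin then looks weaker than it would in the aqueous buffer used to label proteins.

Likewise, a biochemist comparing proteases in near-neutral buffer may dismiss caspase-8 as a cutter of the protein gasdermin E. By an unknown mechanism, it does considerably better under the mildly acidic conditions found in some stressed cells.

Both tests place the candidates at unequal distances from their best conditions, so the standings may not survive real use.

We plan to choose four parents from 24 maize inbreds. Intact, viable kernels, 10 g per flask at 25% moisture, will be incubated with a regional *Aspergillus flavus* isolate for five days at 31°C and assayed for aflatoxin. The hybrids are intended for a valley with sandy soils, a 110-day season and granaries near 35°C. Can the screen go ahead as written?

| Part | Chemistry | Enzymes | Maize |
|---|---|---|---|
| Candidates | Catalysts | Proteases | Inbreds |
| Shared setting | DMSO-rich solvent | Neutral pH | 31°C |
| Real use | Aqueous buffer | Acidified cell | 35°C granary |
| Risk | Deazaflavin underrated | Caspase-8 underrated | Heat-sensitive parent overrated |

The cases share a pattern, but the direction of the maize error is a separate fact, known from only a few varieties. A line resistant at 31°C can become as contaminated as a susceptible one at 35°C. The fungus still makes abundant aflatoxin there, and the kernel's defences probably weaken.

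Add a hot screen before making any crosses. Test all 24 at both temperatures or, if space is short, retest every finalist at 35°C, using at least three replicates in two runs. Resistant and susceptible checks should separate at 31°C, but their convergence at 35°C may be real. Choose the four inbreds with the lowest worst-temperature means, and seek more germplasm if none holds up.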